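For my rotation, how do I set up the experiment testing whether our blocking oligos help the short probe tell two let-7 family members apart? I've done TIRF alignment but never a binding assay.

Run each let-7 target separately, with and without blockers, plus a no-target lane. You are looking for the blockers to reduce binding to the wrong family member while sparing the right one. Start with synthetic RNAs, and use your lab's established buffer if there is one.

- Prepare biotin-PEG flow cells. Incubate with 0.2 mg/mL streptavidin for 10 minutes, wash, add 100 nM biotinylated capture strand for 10 minutes, and wash again.
- Add about 10 pM target for 30 to 60 minutes, then rinse. Adjust this to get a few hundred well-separated spots per field. Use RNase-free reagents and low-binding tubes.
- Add about 25 nM fluorescent probe in 4× PBS with Trolox and a fresh oxygen scavenger, such as PCA/PCD.
- Record 10 minutes at 500 ms per frame, using low laser power and noting the temperature. Shorten the exposure if events last only a frame or two.
- Add the same probe mix containing blocker at 10 nM, 100 nM and 1 µM, in that order, waiting 10 minutes before each movie. If your blockers are designed to be preannealed, use separate lanes instead.

On day one, image only the matched target and the blank. You should see repeated blinking at fixed positions with target, and mostly isolated events without it. If both are busy, suspect poor passivation or probe binding to the capture strand. If both are quiet, check focus, then raise the target tenfold.

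For analysis, extract the event count and median bound and unbound times for each spot. From about 100 nM, a blocker that shares the probe's site may shorten events as well as make them rarer, probably by displacing the probe. This varies between systems and may not apply to your RNAs, so plot bound time against blocker concentration for both targets before setting a dwell cutoff. Choose thresholds on one dataset and keep them fixed, then compare accepted spots per field for the two targets across three independent days. The best blocker concentration gives the highest ratio of correct to incorrect counts while retaining most of the correct ones.

Include a scrambled blocker at the top concentration to show that the effect is sequence specific, and never let air through a lane, because it damages the surface.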